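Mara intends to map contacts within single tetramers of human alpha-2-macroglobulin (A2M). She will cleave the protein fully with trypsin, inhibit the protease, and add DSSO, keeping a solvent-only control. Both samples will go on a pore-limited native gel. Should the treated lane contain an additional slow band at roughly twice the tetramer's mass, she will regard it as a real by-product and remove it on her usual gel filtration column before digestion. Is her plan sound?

The plan is sound. A native gel is known to mislead when native A2M is treated with DSSO: some protein runs as dimers, although the sample elutes as a tetramer in size-exclusion chromatography. A smaller band in that setting does not justify discarding anything.

Mara, however, is using trypsin-cleaved A2M. This collapsed form cross-links more readily across the tetramer and is not known to split that way. The band she is watching for is also larger than the complex. DSSO does join a small amount of cleaved A2M into covalent pairs of tetramers, so she is right to take it at face value. Left in the sample, those pairs could contribute links between separate molecules that she might mistake for contacts within one.

She should quench with 50 mM Tris-HCl and separate the products on Sephacryl S-300 HR in 20 mM HEPES-NaOH, 150 mM NaCl, pH 7.4, using her control to locate single tetramers. She should then discard the earlier-eluting material, including any leading shoulder, and digest the main peak as planned.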